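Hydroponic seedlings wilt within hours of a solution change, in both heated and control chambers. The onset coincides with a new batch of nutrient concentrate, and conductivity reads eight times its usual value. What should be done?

Replace the solution now, because at eight times normal conductivity the seedlings are almost certainly in osmotic shock.

1. Rinse the roots and tubs, then refill with half-strength solution from a trusted stock, or dechlorinated water for a few hours if none is available.
2. Pause the heating and dim the lights for a day, returning to full strength once the leaves recover.
3. Set the new concentrate aside and measure a fresh, careful dilution. A normal reading points to a dosing mistake, while a high one means the stock is stronger than assumed or wrongly made. Check its label and weighing records, then remake it.

Resow for any measurements that matter, since salt shock alters heat responses even in survivors. In future, check conductivity and pH before every solution change.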